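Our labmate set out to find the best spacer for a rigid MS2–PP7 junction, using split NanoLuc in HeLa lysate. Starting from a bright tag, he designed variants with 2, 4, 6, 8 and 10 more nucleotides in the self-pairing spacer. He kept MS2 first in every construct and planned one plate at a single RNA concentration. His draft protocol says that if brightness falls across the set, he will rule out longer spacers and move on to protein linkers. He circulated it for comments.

The natural first attempt is a short series like this, since ten nucleotides at 33 degrees each seem to cover almost a full turn. However, that twist belongs to a base pair. His inserts supply both strands, so the series reaches only five pairs, or about 165 degrees. He would stop near the darkest point and never see the recovery.

He should first fold every complete tag and count the pairs added relative to the bright one, taking half the added nucleotides as a starting estimate. For p added pairs, rotation is approximately 33p degrees and extension is approximately 0.28p nm. This applies only where the spacer forms a helix.

He should then rank designs by rotation before distance. Around 8 to 11 extra nucleotides, the reporter halves face away from each other and may give only background. Around 18 to 22, they come back into line, and the greater separation should merely reduce the light.

The essential revision is to extend the series to about 24 added nucleotides. Renewed signal would support an orientation effect, whereas distance alone predicts continued decline. This check matters because the model and the two-nucleotide conversion are inferred from one scaffold family. Dark variants also need checking for misfolding.

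Before touching stems or linkers, he should test PP7 first as well, since order can make or break a tag. Stem changes may gain nothing, and longer glycine-serine linkers are unlikely to rescue a misaligned design. Any later change of reporter calls for another screen of adjacent spacers, as bulky fusions can shift the optimum.

Finally, he should titrate the RNA and compare matched amounts, because excess RNA puts the halves on different molecules. He should use low-affinity SmBiT and normalize to reporter without RNA. The plate also needs a flexible benchmark tag, with single hairpins and a binding-defective mutant as dark controls.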